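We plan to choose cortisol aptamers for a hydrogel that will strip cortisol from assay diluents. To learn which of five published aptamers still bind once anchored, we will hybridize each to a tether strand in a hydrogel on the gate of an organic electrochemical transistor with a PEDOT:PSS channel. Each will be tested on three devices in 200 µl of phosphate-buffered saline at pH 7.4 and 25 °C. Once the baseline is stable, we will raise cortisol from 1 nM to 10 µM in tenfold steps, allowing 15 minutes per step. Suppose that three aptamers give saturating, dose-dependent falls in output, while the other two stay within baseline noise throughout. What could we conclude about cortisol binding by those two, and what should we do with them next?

My first inclination is to call the two silent aptamers nonbinders, but I need to consider what else would leave a trace flat.

Bad cortisol or a generally insensitive platform seems unlikely, since three aptamers responded, and triplicates argue against chance device failure. Those responses also suggest that 15 minutes allows cortisol into the gel. Very weak affinity could escape a titration ending at 10 µM, though that would make a poor stripping reagent anyway. The tether or the lack of magnesium might prevent folding, which would be a real failure under these conditions.

But does binding have to produce a signal? Cortisol is neutral, so capturing it adds no charge. The transistor presumably responds when binding rearranges the charged DNA, changes the gel or releases the aptamer from its tether. An aptamer that is already folded could hold cortisol tightly while doing none of those things. The three responders cannot tell me how the other two behave, and a stripping gel needs only capture. I could therefore discard the best sorbent while favoring one that signals by falling off.

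So I conclude only that these two give no detectable electrical response in this format. I am confident that their binding remains unresolved, and would not be surprised if either captured cortisol well.

I would keep both and measure depletion directly, alongside the other three. I would equilibrate each tethered gel with the intended diluent containing a realistic cortisol concentration, using excess aptamer at the planned working loading, then measure the cortisol remaining in the liquid by mass spectrometry. My one precaution would be a matched gel carrying a scrambled aptamer, because a steroid may partition into the gel itself. I would then choose whichever aptamers leave the least cortisol behind, regardless of their transistor signals.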